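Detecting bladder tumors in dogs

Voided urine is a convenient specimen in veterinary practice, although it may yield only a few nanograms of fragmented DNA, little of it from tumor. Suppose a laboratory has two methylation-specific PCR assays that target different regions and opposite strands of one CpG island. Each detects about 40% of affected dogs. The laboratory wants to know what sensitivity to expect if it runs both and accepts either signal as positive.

Most people would predict about 40% again, since methylation usually spans an island. However, fragmentation and bisulfite conversion give the assays separate templates, so with few tumor copies they often detect different dogs. Start from independence: U = 0.40 + 0.40 − 0.40 × 0.40 = 0.64. Then keep about 70% of the gain over the better assay, to allow for shared tumor shedding: 0.40 + 0.7 × 0.24, or about 57%. Repeat this for unaffected dogs, because false positives also accumulate. The discount rests on limited human data, so check it in canine urine.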